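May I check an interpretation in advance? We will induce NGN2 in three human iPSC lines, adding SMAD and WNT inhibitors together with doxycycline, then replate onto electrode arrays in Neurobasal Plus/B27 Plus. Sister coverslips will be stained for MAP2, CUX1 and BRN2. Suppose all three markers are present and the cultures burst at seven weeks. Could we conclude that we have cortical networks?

Ask whether the wrong cells could pass those tests. You would be inferring origin from traits shared across regions, after handling the cells at a stage when their region can still change. Whenever that is so, culture conditions can redirect development while every check stays positive.

Unpatterned NGN2 neurons also express CUX1 and BRN2, and neither MAP2 nor firing identifies a region. Meanwhile, your inhibitors add little forebrain character when given with doxycycline, and immediate Plus promotes a posterior identity, perhaps through its retinoid content. You could claim active neuronal networks, but calling them cortical would probably be wrong.

To support a regional claim, change the timing of both steps. Pattern for six days before induction, using 500 nM LDN193189 with 1 µM PD0325901 and 1 µM IWP2. Follow with two days of doxycycline. Because early Plus shifts even well-patterned neurons, give them their first week on the arrays in standard Neurobasal with retinoid-free B27, and Plus thereafter. Two weeks after replating, look for FOXG1 and TBR1 in roughly four cells out of five, with low HOXA1 and PRPH. If you see that, describe them as forebrain neurons with cortical markers.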